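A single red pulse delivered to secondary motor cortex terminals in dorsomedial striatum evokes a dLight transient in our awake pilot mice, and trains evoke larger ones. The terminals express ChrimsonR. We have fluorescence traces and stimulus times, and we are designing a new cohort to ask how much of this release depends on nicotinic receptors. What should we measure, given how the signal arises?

A baseline peak is B = gD, where D is released dopamine and g is the recording gain. Suppose a fraction f of release needs nicotinic receptors, a drug eliminates a fraction b of that component, and time and handling scale the response by s. The later peak is A = gDs(1 − bf).

Dividing by baseline cancels the gain, giving A/B = s(1 − bf). Saline gives s alone, so

bf = 1 − (A/B for drug)/(A/B for saline).

We observe only the product bf, so everything depends on making b large. Systemic mecamylamine does not reliably do that. At 10 mg/kg it can leave terminal-evoked release unchanged while cutting sensory-evoked release by more than half. Thus b cannot be borrowed from a sensory control. The reason is unsettled, weaker stimulation may not help, and peripheral effects restrict the dose. This leads us to local delivery.

1. Implant an optofluid cannula so that light and drug reach the recorded tissue together.
2. Load fresh, filtered mecamylamine, 2 µg/µL in sterile saline, into a pump-mounted 10 µL gas-tight syringe.
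3. Record about 7.5 minutes of baseline, stimulating every 30 seconds. Begin with 10 ms pulses at 625 nm and 5.5 mW, alone and in 20 Hz trains of three and ten.
4. Deliver 0.6 µL at 0.06 µL/min, then repeat the recording.
5. Obtain s from matching saline sessions on separate, counterbalanced days.
6. Take A and B as peaks within two seconds of stimulation. If you z-score, pool both recordings, or g will no longer cancel.
7. Compare 100 × A/B between treatments within mice at each pulse number.

Expect about 40% to remain after drug, although these settings rest on limited evidence. Incomplete block makes bf underestimate f. Conversely, this roughly 10 mM solution may also block NMDA receptors and inflate the estimate, so check that evoked acetylcholine or cholinergic interneuron calcium signals survive infusion.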